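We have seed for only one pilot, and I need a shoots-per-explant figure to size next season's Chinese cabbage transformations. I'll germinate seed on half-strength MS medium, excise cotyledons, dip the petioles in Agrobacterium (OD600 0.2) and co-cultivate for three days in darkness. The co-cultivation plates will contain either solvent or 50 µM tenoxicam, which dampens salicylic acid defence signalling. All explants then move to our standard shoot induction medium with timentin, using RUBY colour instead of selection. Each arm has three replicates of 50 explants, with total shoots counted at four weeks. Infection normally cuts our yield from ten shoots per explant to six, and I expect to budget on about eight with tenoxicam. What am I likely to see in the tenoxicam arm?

Your figure of eight assumes that tenoxicam recovers half of the four shoots lost to infection. For that to happen, much of the loss must come from salicylic acid signalling itself, and the drug must cost little in return.

The first part is possible, since defence responses can brown the cut petiole where shoots arise. But your drop from ten to six doesn't identify the cause. Wound oxidation, ethylene and bacterial damage can all contribute, and dampening salicylic acid need not relieve them. That pathway also restrains Agrobacterium, so weakening it may increase the bacterial burden on the very cells you need to regenerate. Your modest inoculum and the timentin should limit later overgrowth, but timentin arrives only after three days.

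Then there is the drug itself. At 50 µM, I wouldn't assume it acts only on defence, and exposure covers the days when cells at the cut are starting to divide and acquire competence to form shoots. Moving to fresh medium ends the exposure but may not undo an early setback. Nothing you've described establishes that regeneration tolerates it.

Could better gene transfer make up the difference? With selection it might, because more transformed cells could mean more surviving shoots. You are counting total shoots without selection, so transformed and untransformed shoots already count alike. Tenoxicam could raise the red fraction while lowering the total.

That leaves one uncertain route to a gain and two plausible routes to a loss. I therefore expect the tenoxicam arm to give about six shoots per explant or fewer, with a real risk of falling clearly below solvent, though I can't predict the size of any drop.

Run the two arms as planned, but don't budget on eight. Count red shoots separately at four weeks, and size next season on red shoots per starting explant from the better arm, using the low end of its three replicates.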